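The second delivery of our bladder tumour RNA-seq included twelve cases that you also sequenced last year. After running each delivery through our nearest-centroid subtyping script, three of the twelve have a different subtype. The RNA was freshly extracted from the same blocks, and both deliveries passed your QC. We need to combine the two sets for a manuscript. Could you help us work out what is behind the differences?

The likeliest explanation is that the deliveries were subtyped separately. Most nearest-centroid scripts centre each gene on the samples supplied, so a tumour's call depends on its companions. A different mix of stages or subtypes can change calls even when the measurements agree.

To test this, classify both versions of the twelve using last year's gene medians and any scaling factors. If the three now agree, centring was responsible. Also compare their top two centroid correlations. A gap below roughly 0.1 suggests a borderline tumour, best reported as indeterminate if it keeps switching.

Next most likely is a real difference in tissue. Fresh extractions sample deeper levels of the block, and bladder tumours vary in muscle, stroma and sometimes subtype. Shifts in ACTA2, DES and collagens, especially with a move into or out of a stroma-rich class, would suggest this. Have a pathologist compare adjacent H&E sections, and macrodissect and repeat if tumour content has fallen.

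A technical batch effect can also pass QC. It would appear as a consistent shift across all twelve pairs on PCA. Reprocess both sets of FASTQs with one pipeline and annotation, and compare library kits, DV200 and exonic fractions. If a shift remains, estimate it per gene from the pairs and subtract it on the log scale. Uninformed batch correction could remove real differences in case mix.

Before correcting anything, confirm the pairs by SNP genotype from the reads, using Somalier or NGSCheckMate. A swap is less likely, but matters particularly if a confident luminal call became confidently basal.

For the manuscript, keep one profile per patient, chosen by a rule such as higher tumour content, then centre and classify everything together. The consensusMIBC single-sample classifier is a useful cross-check or fallback for muscle-invasive cases. Include delivery as a covariate, report the replicate concordance, and show that the conclusions hold without any unresolved cases.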